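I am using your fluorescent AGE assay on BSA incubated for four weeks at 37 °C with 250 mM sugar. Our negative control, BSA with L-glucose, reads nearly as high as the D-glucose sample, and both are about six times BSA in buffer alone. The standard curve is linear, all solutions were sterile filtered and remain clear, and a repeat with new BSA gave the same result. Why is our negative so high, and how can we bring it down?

Your assay is probably working correctly, because L-glucose is not a negative control for glycation. It is a reducing sugar with the same chemical reactivity as D-glucose, and glycation needs no enzyme, so both form fluorescent AGEs on BSA at similar rates. L-glucose is useful in cell experiments because it is poorly metabolized, which makes no difference here.

For a low negative, use 250 mM sorbitol or mannitol, which have no reactive carbonyl. Keep the BSA concentration, buffer and incubation identical, and expect a reading close to BSA alone. Avoid sucrose, since any hydrolysis releases reducing sugars.

In the next run, also include each sugar incubated without BSA to measure background. D-glucose plus aminoguanidine, at around 10 mM, is a useful inhibition control and should lower the signal, though not necessarily to baseline. Give it its own protein-free blank. If the sugar blanks fluoresce appreciably, dialyze or desalt all samples and read them at equal protein concentration.

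You needn't discard the existing results. BSA incubated in buffer is a valid negative, so you can report the sixfold increase against it and describe L-glucose as a second glycating sugar.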